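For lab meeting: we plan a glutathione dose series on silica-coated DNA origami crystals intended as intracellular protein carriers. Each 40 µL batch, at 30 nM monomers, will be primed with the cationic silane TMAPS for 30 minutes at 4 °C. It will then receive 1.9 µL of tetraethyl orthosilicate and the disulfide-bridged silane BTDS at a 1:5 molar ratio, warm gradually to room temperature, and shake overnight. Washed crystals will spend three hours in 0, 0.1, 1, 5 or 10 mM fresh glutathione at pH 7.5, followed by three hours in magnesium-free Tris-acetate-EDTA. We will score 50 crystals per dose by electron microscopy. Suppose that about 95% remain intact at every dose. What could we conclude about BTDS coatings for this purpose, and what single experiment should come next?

A flat 95% would show that this recipe resists disassembly under these conditions. Whether BTDS is responsible depends on what actually coated the DNA.

Spent or acidic glutathione is unlikely, because it is fresh and at pH 7.5, and 10 mM reaches the upper cytosolic range. Fifty crystals per dose would reveal a large effect, unless dissolved crystals vanished and only survivors were scored. Magnesium withdrawal should dismantle an unprotected lattice, although cationic TMAPS might stabilize it independently.

The larger uncertainty is that the feed ratio need not be the coating ratio. BTDS is hydrophobic and may remain in droplets or condense elsewhere and be washed away, while hydrolyzed tetraethyl orthosilicate deposits on the primed DNA. Even as the minor ingredient, the orthosilicate could build a continuous silica network that glutathione cannot cut, although results on such blends differ between laboratories. Crystals could therefore survive because little BTDS was incorporated, because its disulfides were buried, or because they were cleaved while ordinary silica held everything together.

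The result would thus not rule out BTDS coatings, nor show whether protein could escape. Measuring sulfur would test incorporation but not what holds the crystal together, and a stronger reductant would leave any silica skeleton untouched. Omitting the orthosilicate tests that skeleton directly and could also yield a usable carrier, since BTDS can form a network by itself.

The next experiment should be to coat TMAPS-primed crystals with BTDS alone, alongside the original mixture, and compare 0 and 10 mM glutathione followed by the same magnesium-free challenge. TMAPS-only crystals should be included to confirm that survival requires a coating, and crystals should be counted from equal volumes so that disappearance registers.

The expected outcome is that BTDS-only crystals survive without glutathione and break down with it. Confidence is moderate, chiefly because BTDS alone may deposit too poorly to protect them.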